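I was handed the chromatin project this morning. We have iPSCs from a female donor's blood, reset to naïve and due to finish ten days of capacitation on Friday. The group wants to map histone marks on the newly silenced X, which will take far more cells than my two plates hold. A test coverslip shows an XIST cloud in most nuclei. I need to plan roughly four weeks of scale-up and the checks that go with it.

My main risk is that silencing erodes while I build up numbers, so the medium comes first. It is tempting to keep Wnt inhibited by using XAF (XAV939, Activin A, FGF2), especially as old E8 cultures are so often eroded. Yet newly capacitated cells hold their inactive X better in E8. By three weeks I should allow for roughly a tenth eroding in E8, against nearer a quarter in XAF, where XIST may vanish altogether a month later. Nobody knows which ingredient matters. I will use E8.

Before moving anything on Friday, I need frozen vials, an RNA sample and fixed coverslips, or I will have no fallback and no reference. Then I'll plate on Geltrex, keep oxygen at 5% and change the E8 daily. For splits I'll use 0.5 mM EDTA, though TrypLE would do, followed by 24 hours in 10 µM ROCK inhibitor. Whether those details affect erosion is untested.

What will convince me that the chromosome is still silent? I'll run XIST qPCR against Friday's RNA every few passages, but only as an alarm, since naïve cells express it as well. The real check is XIST and XACT RNA-FISH with H3K27me3 immunostaining, on Friday's cells, at about day 21 and on collection day.

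I'll accept a nucleus when its XIST cloud and H3K27me3 domain coincide, even if it has two XACT signals, because XACT can linger after inactivation. I'll call it eroded when both domains are missing and XACT is biallelic. Falling bulk XACT or a clean karyotype would not reassure me.

E8 buys time without repairing anything, so I'll collect as soon as I have enough, and rethaw if erosion keeps growing. The advice has little replication behind it, so I'll also score a sister plate in XAF. Finally, I must warn the group that resetting will have erased most imprints.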